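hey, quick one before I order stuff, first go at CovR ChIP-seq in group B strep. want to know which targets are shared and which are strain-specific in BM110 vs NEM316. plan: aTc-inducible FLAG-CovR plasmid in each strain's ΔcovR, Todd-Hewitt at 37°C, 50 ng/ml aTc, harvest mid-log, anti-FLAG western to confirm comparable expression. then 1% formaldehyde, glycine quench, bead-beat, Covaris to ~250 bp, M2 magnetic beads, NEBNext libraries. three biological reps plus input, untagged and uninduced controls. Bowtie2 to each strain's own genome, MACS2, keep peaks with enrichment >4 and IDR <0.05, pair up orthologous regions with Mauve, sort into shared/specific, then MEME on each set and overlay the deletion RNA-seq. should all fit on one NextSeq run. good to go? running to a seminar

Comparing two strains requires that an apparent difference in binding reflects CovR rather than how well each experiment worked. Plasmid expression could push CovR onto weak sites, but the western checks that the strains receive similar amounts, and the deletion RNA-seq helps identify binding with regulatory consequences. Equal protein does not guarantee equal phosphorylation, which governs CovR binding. Could a shared target therefore go undetected in one strain at 50 ng/ml? Principles cannot say how likely that is. What limited experimental evidence on CovR suggests is that strains grown alike can differ about fivefold in phosphorylation, and that lower phosphorylation can weaken virulence-promoter peaks while adding peaks outside promoters. Not every regulator behaves this way, so it is a risk to check here.

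Unchanged, the experiment could give matching westerns, tight replicates and a convincing set of unique peaks in each strain. You would read that as rewired targets when much of it reflected one global difference in activity. You might even take the strain with more peaks to have the more active CovR.

Order for two additions. First, ChIP both strains in parallel at 50 and 200 ng/ml aTc, since higher induction can recover weak sites in one strain but raise background in the other. Second, run Phos-tag westerns on cold, unboiled extracts from each condition, with a heated control. Call sites shared if they pass in each strain at either dose, and weigh the rest against phosphorylation, keeping promoter and non-promoter peaks separate.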